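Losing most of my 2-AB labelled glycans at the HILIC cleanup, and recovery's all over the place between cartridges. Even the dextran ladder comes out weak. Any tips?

My best bet is that the sample is too aqueous at loading, so the glycans run straight through. The weak ladder points to the procedure rather than your glycan release. In order of likelihood:

1. The load or wash is too polar. Water and DMSO both weaken retention, so dilute 5 to 10 µL of reaction to about 95% acetonitrile and load promptly, before glycans precipitate. Wash with fresh 95 to 96% acetonitrile.
2. Conditioning or flow varies. Prime with 1 mL water, then 3 to 5 mL wash solvent, since leftover water ruins binding. Load by gravity and keep the bed wet.
3. Elution is incomplete. Use three 0.5 mL portions of water, or 100 mM ammonium formate for amino phases, soaking the first for a few minutes.
4. Labelling is poor. Dry samples fully and use fresh 0.35 M 2-AB and 1 M cyanoborohydride in 30% acetic acid in DMSO, for 2 to 3 hours at 65 °C.

To tell these apart, put prelabelled ladder in mock reaction mix through three cartridges. Dry and redissolve the flow-through, washes and eluates, then compare them by HPLC with untreated ladder. Early losses mean 1 or 2, missing material suggests 3, and good recovery implicates labelling.

If recovery stays erratic, try another cartridge lot or gel filtration on Sephadex G-10.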